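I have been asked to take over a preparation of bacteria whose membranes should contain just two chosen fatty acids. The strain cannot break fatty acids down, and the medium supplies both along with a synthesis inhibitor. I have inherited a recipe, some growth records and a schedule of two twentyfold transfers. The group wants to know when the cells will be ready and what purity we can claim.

I can see where the schedule came from, since (1/20)² leaves 0.25% of the original chains. But that only counts old molecules. If synthesis lingers while the cells adapt, new native chains could appear, and my growth records would never show it. That mechanism is unproven, but I cannot assume a perfect block either.

I will pencil in five to eight transfers, the rough allowance for clearance and adaptation in B. subtilis. It may not carry over to our conditions, so I need a measured endpoint.

First I will agree on a tolerance with the group and titrate the cerulenin until growth depends on the supplements. Each transfer will get fresh drug and a companion flask without fatty acids, where growth would expose a failed block. Most importantly, I will run methyl esters on the GC/MS every time and follow the native species we do not feed. If they stall, I will revisit the inhibitor. Once they are below tolerance, I will harvest, measure again and report that composition.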